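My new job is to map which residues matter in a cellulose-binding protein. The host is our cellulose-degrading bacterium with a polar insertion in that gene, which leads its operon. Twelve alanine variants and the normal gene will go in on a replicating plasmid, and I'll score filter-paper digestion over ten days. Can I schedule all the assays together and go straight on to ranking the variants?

The ranking assumes that the strains differ only in what I supply, yet each construct is nearly identical to a chromosomal sequence. Near-identical copies can exchange, altering the background that was meant to stay fixed. Here a crossover could switch the downstream genes back on, or even assemble a normal gene from the variant and the interrupted copy. An important residue could then look dispensable.

Plasmids bearing only the disrupted gene can bring back downstream expression, probably through recombination. Its frequency is unknown, but it can affect every clone from independent transformations, so duplicates won't protect me. I'll reserve a week beforehand to test each strain by junction PCR and with primers outside the cloned region. Then I'll immunoblot a downstream protein from the digestion cultures, beside wild type, mutant and empty vector. If it reappears, I'll postpone ranking and move the variants to a distant site in an in-frame deletion strain, checking expression again.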